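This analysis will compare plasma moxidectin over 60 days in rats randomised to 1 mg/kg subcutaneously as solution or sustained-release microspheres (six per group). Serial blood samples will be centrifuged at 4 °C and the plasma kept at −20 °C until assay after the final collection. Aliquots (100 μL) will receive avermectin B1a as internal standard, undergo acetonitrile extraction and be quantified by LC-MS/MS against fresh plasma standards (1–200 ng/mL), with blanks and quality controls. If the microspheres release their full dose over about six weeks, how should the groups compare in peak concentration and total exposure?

I start with what controls each curve. The solution enters the circulation as fast as the injection site allows, and moxidectin then distributes into fat and leaves slowly. Microspheres add a slower input step, which should flatten the curve. With linear clearance, though, total exposure depends on the amount absorbed and not on its rate of arrival.

I do wonder about storage, because the earliest samples will spend at least two months frozen and fresh standards cannot reveal losses during that time. Those samples contain most of the solution group's exposure, so degradation would favour the microspheres. But moxidectin is a fairly stable macrocyclic lactone in frozen plasma, and ordinary thawing and hours in an autosampler are mild treatment. Erasing a severalfold difference in peaks would require most of the drug to disappear. I would expect roughly ten percent loss at worst, too little to alter the comparison. Quality controls frozen with the first samples would document this.

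I also ask whether the assay and sampling window could miss much of the slow curve. If release ends near day 42, there are 18 days left for elimination, which should capture most of the remainder for a half-life of a few days. A tail below 1 ng/mL for that entire period would hide less than 18 ng·day/mL, a small share of an exposure that I would roughly put at several hundred or more.

I therefore expect the microspheres to give a clearly lower peak, probably by severalfold and usually later, although an initial burst could produce a small early maximum. Their concentrations should exceed the solution group's during the later weeks. Total exposure should be about equal, assuming similar absorption of the released drug, with the microspheres' 60-day AUC perhaps slightly lower because some of the tail falls beyond the last sample.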